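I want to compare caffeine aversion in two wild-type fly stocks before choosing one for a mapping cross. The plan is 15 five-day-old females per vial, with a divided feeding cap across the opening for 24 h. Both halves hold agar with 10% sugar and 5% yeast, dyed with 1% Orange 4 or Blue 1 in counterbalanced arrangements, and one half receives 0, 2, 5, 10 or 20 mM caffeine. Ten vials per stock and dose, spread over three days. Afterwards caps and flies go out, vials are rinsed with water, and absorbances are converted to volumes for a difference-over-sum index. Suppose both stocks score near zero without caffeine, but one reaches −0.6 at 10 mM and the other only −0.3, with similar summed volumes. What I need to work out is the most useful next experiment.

Indices of −0.6 and −0.3 mean that caffeine food supplied 20% and 35% of the recovered volume. Some dye leaves with the flies and caps, but losing a similar fraction of both colours leaves the ratio unchanged. Counterbalancing and the near-zero controls argue against colour bias, and similar totals make a general feeding difference unlikely. Provided the gap holds across the three days, the stocks differ in caffeine avoidance.

The existing dose series will show where they separate best relative to vial scatter. Either taste or effects after ingestion could produce the gap over 24 h, but both can be mapped. What the cross depends on is how the difference is inherited. An intermediate F1 would suggest roughly additive effects and favour an intercross, while an F1 resembling one parent would favour backcrossing to the other. Reciprocal F1 females have the same nuclear genotype, so a difference between them would suggest a maternal or cytoplasmic effect.

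Next, cross the stocks in both directions and test five-day-old F1 females alongside both parents at 0 and 10 mM, using about 20 counterbalanced vials per group.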